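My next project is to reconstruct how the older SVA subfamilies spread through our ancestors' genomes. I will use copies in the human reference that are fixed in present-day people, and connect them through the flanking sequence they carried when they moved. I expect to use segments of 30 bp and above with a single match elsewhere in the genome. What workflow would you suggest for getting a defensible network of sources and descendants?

Build that network as a baseline, then test what the filters omit. In polymorphic human SVAs resolved from assemblies, transductions can measure only 9 bp and longer ones can match multiple loci. Whether ultra-short ones can be detected in old, fixed copies remains to be shown, so your own control must decide.

1. Align each copy and 500 bp on both sides to its subfamily consensus. Manually identify its target-site duplications (TSDs) and save any additional non-poly(A) 3′ sequence between them, however short. Flag copies with unclear boundaries.
2. Search GRCh38, T2T-CHM13 and your collected elements for sources, looking next to the segment's origin when it maps.
3. Where a segment has several hits, map its parts individually, since they may come from different loci. Filter by percent identity, allowing for the age of the subfamily.
4. Remove from the possible origins any hit followed by poly(A) or contained with an SVA in one TSD pair. Keep such SVAs as possible immediate sources. Old tails and duplications may have decayed, so inspect these hits by eye.
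5. Favour hits present at the matching chimpanzee locus, and label the origin ambiguous if more than one is left.
6. Align segments to candidate sources and their flanks, and look for the source's TSD within the segment.
7. For segments under 30 bp, choose those candidates solely by similarity of the SVA. Count matches to the sequence just after their tails, and repeat with an equal number of unrelated SVA tails. This estimates how readily matches arise by chance.

If candidate matches clearly exceed the background, lower the cutoff to the shortest length where that holds, and show the network with and without the added links. If they do not, leave the short segments unresolved and build the network from the longer ones.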